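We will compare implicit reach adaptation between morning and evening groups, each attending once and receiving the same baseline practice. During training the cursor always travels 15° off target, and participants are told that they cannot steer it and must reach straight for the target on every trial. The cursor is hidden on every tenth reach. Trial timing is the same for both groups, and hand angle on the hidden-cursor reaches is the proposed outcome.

Interleaved probes mislead when people must switch off an aiming strategy that is larger in one condition, as happens early in relearning a rotation. Here the instruction is always to reach straight, and aiming cannot improve the cursor's path, so there is no strategy to switch off. Prior practice is also equal, with no washout involved. We will therefore use the hidden-cursor reaches as proposed. We will subtract each participant's baseline, average within predefined early and late windows, and compare groups with two-sided tests and confidence intervals.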